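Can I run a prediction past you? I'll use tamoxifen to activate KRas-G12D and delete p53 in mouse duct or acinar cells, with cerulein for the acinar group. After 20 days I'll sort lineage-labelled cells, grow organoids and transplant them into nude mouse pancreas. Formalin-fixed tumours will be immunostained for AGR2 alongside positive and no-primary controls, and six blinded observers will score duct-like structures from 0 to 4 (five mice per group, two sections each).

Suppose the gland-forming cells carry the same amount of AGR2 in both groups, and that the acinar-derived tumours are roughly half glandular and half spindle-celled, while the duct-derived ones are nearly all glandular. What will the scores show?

Ordinal immunostaining scores work best on recognisable epithelial structures, and they rely on comparing like cells with like. Your acinar-derived tumours are mixed, so the question is whether their spindle cells enter the score.

Cells undergoing epithelial-to-mesenchymal transition can lose AGR2. If you averaged over the whole tumour, a negative spindle-celled half could roughly halve the signal and mimic an effect of origin. But your observers score duct-like structures, which leaves those cells out. To create a difference, they would have to mark glands down for their pale surroundings or their abundance, and instructing them to grade only the glandular epithelium should keep that small. Partly transitioned cells within glands don't change this, since you've supposed that the gland-forming cells carry equal AGR2.

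The method also needs enough glands to assess. A half-glandular tumour should supply plenty across two sections, provided any gland-free field is skipped and not scored zero.

I would expect similar scores in both groups, with overlapping values across mice. The acinar-derived sections may look less stained overall, but their glands should score the same. Record the glandular fraction separately, because that is where these tumours differ.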